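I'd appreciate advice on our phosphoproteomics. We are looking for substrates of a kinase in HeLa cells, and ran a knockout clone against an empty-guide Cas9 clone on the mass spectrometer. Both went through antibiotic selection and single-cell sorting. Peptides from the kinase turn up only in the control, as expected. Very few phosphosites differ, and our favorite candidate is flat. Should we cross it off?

Your only kinase-positive sample is a selected clone that was never compared with parental HeLa. Detecting peptides establishes presence, but a control with little kinase may reveal only its most readily phosphorylated substrates. Nobody knows how common such controls are, so test yours. Quantify several unique kinase peptides in parental cells and control clones together, at equal input, against diluted parental digest. Then remeasure the candidate site, normalized to its protein, in the knockout, the parent and a control with near-parental kinase. Keep the candidate until you have tested it at that dose.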